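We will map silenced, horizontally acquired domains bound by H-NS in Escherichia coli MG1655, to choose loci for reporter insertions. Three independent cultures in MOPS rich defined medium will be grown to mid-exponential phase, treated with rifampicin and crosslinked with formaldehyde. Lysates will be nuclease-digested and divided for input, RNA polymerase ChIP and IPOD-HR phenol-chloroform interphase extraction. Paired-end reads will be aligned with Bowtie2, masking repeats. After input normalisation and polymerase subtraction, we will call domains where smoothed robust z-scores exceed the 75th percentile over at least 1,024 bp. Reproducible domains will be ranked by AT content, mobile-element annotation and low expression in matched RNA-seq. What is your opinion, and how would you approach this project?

The step I would examine first is rifampicin, because it does more than simplify polymerase subtraction. As elongating polymerases run off, H-NS may spread into AT-rich DNA that transcription normally keeps clear, making an active locus look silenced. Your expression ranking should catch this, provided the RNA comes from untreated cells. Most E. coli messages decay within minutes, so RNA collected after rifampicin could instead reinforce the error.

Formaldehyde captures proteins unevenly, and nucleases have sequence preferences that could affect recovery of AT-rich islands. However, your input comes from the same digest, which accounts for much of the digestion bias, and long H-NS filaments offer many opportunities for crosslinking. Repeat masking will hide parts of some mobile elements, but those would be awkward places to target a unique insertion anyway.

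The interphase collects crosslinked protein-DNA complexes regardless of protein identity, so subtracting polymerase does not leave H-NS alone. Likewise, a percentile threshold always selects some of the genome. Even so, reproducible occupancy over a kilobase, together with high AT content, mobile-element annotation and low expression, points strongly towards H-NS and its partners. That is adequate for choosing reporter sites, although it would not prove that H-NS causes the silencing. Adding an hns deletion now would bring growth defects and partial compensation by StpA, probably without improving your shortlist much.

I would go ahead with one precaution: take the RNA-seq aliquot from each culture immediately before adding rifampicin, if that is not already your intention. With that timing, I am fairly confident that your top-ranked domains will be silent loci and good candidates for H-NS binding, with a modest remaining risk that a few are occupied mainly by other proteins.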